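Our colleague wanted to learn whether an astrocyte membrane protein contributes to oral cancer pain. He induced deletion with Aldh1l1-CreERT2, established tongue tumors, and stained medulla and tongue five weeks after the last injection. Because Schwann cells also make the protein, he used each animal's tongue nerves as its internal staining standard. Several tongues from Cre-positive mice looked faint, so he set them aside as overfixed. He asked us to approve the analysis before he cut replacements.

Restore the excluded tongues, because faint nerves are the expected result in these animals. Aldh1l1 is present in Schwann cells of tumor-bearing tongue, and the driver can reduce a floxed protein in the nerves there. Discarding dim sections could erase a real effect, while dividing by nerve intensity would make the medullary deletion look weaker.

Replace the internal standard with Cre-negative littermates that received tamoxifen and tumors, stained in the same run. Draw glial masks from S100 without viewing the target channel, subtract background, and calculate a single average for each mouse. Label neighboring sections for Aldh1l1 and S100, and check a Cre reporter in SOX10-positive nerve cells if one is available. Some signal may survive in axons, vessels, unrecombined cells or undegraded protein. Support for this effect comes from just one floxed protein, so he must measure its size himself.

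Finally, any change in pain could originate in Schwann cells or ganglionic glia as well as astrocytes. He needs a local deletion or another driver to separate them.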